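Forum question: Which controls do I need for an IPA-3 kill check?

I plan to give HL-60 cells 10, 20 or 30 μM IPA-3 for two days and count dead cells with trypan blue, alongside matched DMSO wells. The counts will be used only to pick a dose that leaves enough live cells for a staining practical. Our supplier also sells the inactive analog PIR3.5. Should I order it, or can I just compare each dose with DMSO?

Best answer: Compare each dose with DMSO. That answers your question.

The choice of control gets difficult when someone wants to know whether IPA-3 kills through PAK. PIR3.5 is meant to help with that, and it is only mildly toxic in most leukemia lines. For unknown reasons, though, 20 μM for 48 hours kills about 90% of HL-60 cells, against about 30% for IPA-3. Anyone studying mechanism should run both beside vehicle in their own cells. If the analog kills substantially, they should neither subtract that death nor call IPA-3 nonspecific.

You are using the counts only to choose a dose that leaves enough cells alive. A dead cell is lost to your practical whether it died through PAK or through something else, so no PIR3.5 result could change your choice.

Split one culture at the density you will use in class, and keep the DMSO concentration equal in all wells. After two days, count live and dead cells in replicate wells. Pick a dose that leaves the number you need, and skip the extra order.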